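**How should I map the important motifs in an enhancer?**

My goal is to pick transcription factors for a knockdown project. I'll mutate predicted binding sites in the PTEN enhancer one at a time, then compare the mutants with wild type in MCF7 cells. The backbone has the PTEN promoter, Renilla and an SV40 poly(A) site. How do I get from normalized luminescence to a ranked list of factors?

**Top answer:** First make sure the reporter can see the activity you're trying to break. In your cells and with your promoter, this enhancer can increase expression through a weak proximal poly(A) site while giving no gain with SV40. An essential motif could therefore look dispensable.

Start with wild-type enhancer and no enhancer, each in two backbones: your current one, and one with SV40 completely swapped for about 100 bp spanning PTEN's proximal site. Use equimolar DNA, cotransfect firefly and read after 24 hours. Work out each backbone's enhancer fold change, then take proximal over SV40. If that clearly exceeds one, SV40 alone would mislead your screen.

Run the mutants in both backbones and rank them by how much of the wild-type proximal gain they lose, listing SV40 results alongside. Don't label the hits cleavage regulators. Improved processing is the favored explanation, but the enhancer might act through elongation or termination.

Take the factors predicted to bind your top motifs into knockdowns, and score endogenous isoforms plus total mRNA, both untreated and after 24 hours at pH 6.5.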